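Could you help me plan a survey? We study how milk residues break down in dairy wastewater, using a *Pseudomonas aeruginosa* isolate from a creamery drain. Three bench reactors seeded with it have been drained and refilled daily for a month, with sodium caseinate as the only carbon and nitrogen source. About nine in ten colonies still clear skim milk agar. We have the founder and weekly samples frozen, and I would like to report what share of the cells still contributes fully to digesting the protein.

Treat nine in ten as an upper bound. Clearing mostly reflects LasB, whereas living on casein also takes the secreted aminopeptidase PaAP, which requires both LasR and RpoS. An rpoS mutant makes a normal halo while feeding on its neighbors' work, and such cells can make up as much as a quarter of a population.

You can expose them with N-acetyl-L-glutamate (NAG), which they fail to use as a nitrogen source. The mechanism is unknown and the evidence is limited to PAO1, so begin with your own strain.

1. Confirm that your founder grows on NAG and that an rpoS mutant of it does not. Include these and a lasR control throughout.
2. Replicate fresh colonies, including all those with halos, onto three media at 37°C. Read quarter-strength LB agar with 4% skim milk at 18 hours. Read M9 agar with 0.1% adenosine as sole carbon source at 48 hours. Read ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% NAG at 24 hours. Marginal growth counts as negative.
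3. Provisionally call triple positives cooperators. Milk-positive, NAG-negative isolates are rpoS-type cheaters. Those negative on both milk and adenosine are lasR-type, or doubly deficient if NAG also fails. Sum these three cheater classes. List isolates failing only adenosine as intermediates, and retest other patterns.
4. Partial mutants can pass on plates, so inoculate doubtful isolates and some positives into liquid NAG medium at OD600 0.05. After 18 hours, expect about 1.3 from wild-type PAO1 and under 0.1 from nulls, but judge against your founder.
5. Grow representatives of every class on casein for 24 hours, both alone and, marked, at 1:99 with a cooperator. Calculate m = ln(final CFU/initial CFU)/time. Cheaters grow poorly alone but have m(isolate)/m(cooperator) above 1 in mixture.
6. Sequence rpoS, lasR and psdR in a subset. Match competitors for psdR, since its mutations improve peptide uptake independently of cheating.

Report the validated cooperator fraction for each reactor.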